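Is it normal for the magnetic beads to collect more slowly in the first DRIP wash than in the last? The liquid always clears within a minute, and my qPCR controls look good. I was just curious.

Yes, that's normal. The first wash still contains leftover unbound genomic DNA, which makes the liquid slightly more viscous and slows the beads. As it washes away, they collect faster. With clearing inside a minute and good qPCR controls, there's nothing to change. Just keep waiting until the liquid is fully clear before removing it.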